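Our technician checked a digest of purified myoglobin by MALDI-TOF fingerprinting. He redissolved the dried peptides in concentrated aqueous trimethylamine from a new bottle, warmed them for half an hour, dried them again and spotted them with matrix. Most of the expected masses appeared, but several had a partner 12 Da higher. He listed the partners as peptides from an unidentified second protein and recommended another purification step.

A repeated 12 Da spacing points to the base. Even new or distilled trimethylamine can contain formaldehyde, which condenses with peptide N-termini regardless of the instrument used afterward. Triethylamine and tripropylamine likewise give +26 and +40 Da.

Before repurifying, he should add n-propylamine at 7–9 mol% of the trimethylamine, wait 20 minutes at room temperature and then dissolve fresh digest. This treatment has had little testing, so he should spot amine-free and untreated preparations alongside. Partners appearing only with untreated base are reagent adducts and are no evidence of another protein.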